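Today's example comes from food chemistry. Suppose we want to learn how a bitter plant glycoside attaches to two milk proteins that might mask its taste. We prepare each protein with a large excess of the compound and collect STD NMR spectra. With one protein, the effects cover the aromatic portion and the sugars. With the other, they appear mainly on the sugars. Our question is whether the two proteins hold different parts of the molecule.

You may be tempted to set the biggest effect to 100% and answer yes. But a proton can only report STD if you can still see its signal. When its free and bound frequencies differ greatly, exchange can spread that signal into the baseline, even with fifty ligands per protein. Your map then favors whatever stayed sharp.

So first run the compound alone, in the same buffer and at the same field and temperature. Lay that spectrum over each protein's off-resonance spectrum, recorded without a relaxation filter, and examine the width and height of every assigned peak.

Imagine that the second protein flattens the aromatic peaks while the sugar peaks remain narrow. You would calculate no percentages for it. You would mark the aromatic protons as probably involved, call their STD unmeasurable, and mark the sugar contacts separately. Both portions probably participate, and your comparison between proteins stays qualitative.

Exchange is still an inference, which you can test by changing the temperature or field. If every line broadens equally, look at shimming, viscosity or aggregation instead.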